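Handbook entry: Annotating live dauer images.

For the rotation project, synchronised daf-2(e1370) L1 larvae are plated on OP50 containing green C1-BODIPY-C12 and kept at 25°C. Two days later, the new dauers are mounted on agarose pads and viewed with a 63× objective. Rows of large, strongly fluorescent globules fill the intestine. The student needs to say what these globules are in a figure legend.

Such images arise because larvae eat the dye while stockpiling triglyceride in enlarged droplets, then stop feeding as dauers. This may explain why the bright structures in new daf-2 dauers are mainly lipid droplets, although the mechanism is untested. Borrowing the rule from late non-dauer larvae, where gut granules shine brightest, would misname most of the signal.

1. Confirm that the animals are day 0 dauers, because the assignment depends on stage.
2. Raise daf-2; glo-4 dauers alongside them and match age, dye and microscope settings. These mutants lack gut granules, so a retained pattern shows that granules contribute little. If the globules are lost, treat them as probable granules and measure droplets in fixed animals.
3. Compare the pattern with Oil Red O staining of fixed siblings, because agreement positively supports droplets.
4. If both checks agree, write "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers fed dye from L1". Give no percentage for their identity, since the mutant comparison is qualitative.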